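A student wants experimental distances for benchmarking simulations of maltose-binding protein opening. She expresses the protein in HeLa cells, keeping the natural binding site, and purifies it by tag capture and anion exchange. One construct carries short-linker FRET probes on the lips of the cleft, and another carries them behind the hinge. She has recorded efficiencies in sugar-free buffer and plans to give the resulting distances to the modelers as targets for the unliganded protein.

Handing over these numbers could make the modelers tune their open state to a closed protein.

**Question 1. Why might the targets be wrong despite careful purification?**

MBP made in mammalian cells can apparently carry an endogenous ligand through washing and ion exchange. Its modest, micromolar affinity for maltose does not limit how stubbornly it holds something else. The cleft target would then be too short and the hinge target too long, each by its full movement of several ångströms. Little direct evidence exists, and it concerns HEK293T cells, so she should check her HeLa protein with maltose. If both pairs match the closed structure and neither responds, a filled pocket is the first suspect. If both switch fully, she can continue unchanged.

**Question 2. If nothing responds, how does she obtain both conformations?**

The essential change is W340A, which weakens the pocket so that the protein can be recovered open. It also raises the maltose Kd to roughly 280 µM. She titrates the labeled mutant and applies occupancy = [L]/(Kd + [L]), choosing 10 mM for 97% occupancy because 1 mM reaches just 78%. If the modelers require the natural pocket, she can try bacterial expression or unfolding and refolding, and test again.

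**Question 3. How does she produce trustworthy distances?**

For each state she measures the donor with acceptor (F_DA) and without it (F_D). She divides F_DA/F_D by the corresponding ratio for a construct with no acceptor site and subtracts the result from one to obtain E. She assigns the open state only if maltose saturably raises cleft efficiency and lowers hinge efficiency by roughly the expected amounts. Finally, she finds the mean of a Gaussian distance distribution for which the average of 1/[1 + (r/R₀)⁶] equals E, since direct inversion compresses changes. She assumes a full width at half maximum of 8 Å and reports the sensitivity over 6–9 Å.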